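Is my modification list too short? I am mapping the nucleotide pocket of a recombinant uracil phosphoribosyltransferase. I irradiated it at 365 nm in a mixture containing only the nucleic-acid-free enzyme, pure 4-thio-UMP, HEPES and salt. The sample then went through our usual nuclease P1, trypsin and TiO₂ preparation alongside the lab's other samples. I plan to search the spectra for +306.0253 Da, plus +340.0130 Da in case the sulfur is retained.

Your list is a sound starting point. The time to worry is when proteins have been crosslinked to 4-thiouridine within RNA. After P1 and TiO₂, those samples can be dominated by a single nucleotide with two phosphates (+385.9916 Da), so even a minimal search needs that mass. Its resistance to protein phosphatase indicates that the extra phosphate is on the nucleotide. It may be left behind when a neighbouring nucleotide breaks away, although this origin is unproven.

Your ligand, however, was free 4-thio-UMP. It has one phosphate and no neighbours in a chain, and your mixture contains no phosphate donor. P1 has no RNA to cut, and you have no reason to expect the diphosphate.

Go ahead with your two masses, since unnecessary entries invite false matches. Allow them on any amino acid, permit at least two missed cleavages and treat them as cleavable. Filter at 1% false discovery rate, then inspect the fragment ions around each proposed site before mapping it onto the pocket.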